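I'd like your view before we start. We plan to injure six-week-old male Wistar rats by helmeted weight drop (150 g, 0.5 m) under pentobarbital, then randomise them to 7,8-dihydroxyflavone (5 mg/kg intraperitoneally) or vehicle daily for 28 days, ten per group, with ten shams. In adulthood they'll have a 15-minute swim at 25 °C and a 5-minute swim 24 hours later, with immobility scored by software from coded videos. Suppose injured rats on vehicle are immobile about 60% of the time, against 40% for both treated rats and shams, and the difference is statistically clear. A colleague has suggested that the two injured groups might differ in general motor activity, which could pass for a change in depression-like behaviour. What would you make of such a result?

If this result misled you despite randomisation, shams and coded scoring, the likely weak step would be interpreting movement, because the software cannot tell why a rat stops swimming. Your colleague's explanation requires either lasting motor impairment that the drug repairs, or drug-induced hyperactivity, sufficient to account for a full minute of a five-minute test.

Impairment on that scale seems unlikely. A helmeted 150 g drop from 0.5 m is a mild injury, delivering about 0.7 J. Gross motor effects at that severity generally resolve within days, and you will test at least four weeks later. Subtle balance problems might persist, but should hardly limit a brief swim. Nor is 7,8-dihydroxyflavone expected to act as a motor stimulant at 5 mg/kg. Leaving a day or more after the last injection would further limit any acute effect, and a short open-field session before the first swim would cheaply give your colleague direct evidence.

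The other question is whether the drug reverses something caused by injury or lowers immobility in any rat. Either is plausible, and matching the sham value doesn't distinguish them. You would need treated shams only if you want to claim an injury-specific action.

I would go ahead, and read that result as showing that injury increases passive coping, the usual depression-like measure in this test, and that treatment brings it to about sham level. A difference in general motor activity is not formally excluded, but it is an unlikely explanation for a 20-point gap here.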